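Dear student,

What could be wrong with keeping only your clearest data? Biophysicists time rotary enzymes by watching attached beads, often keeping just those that trace neat circles. But many working motors trace blobs, and the circles can be disproportionately slow, so the average speed comes out low. Whenever clarity is linked to the quantity being measured, selecting on it shifts the answer.

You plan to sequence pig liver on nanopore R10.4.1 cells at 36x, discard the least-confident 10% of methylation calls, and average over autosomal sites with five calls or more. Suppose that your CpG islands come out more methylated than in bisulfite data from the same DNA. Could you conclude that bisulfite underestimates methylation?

Your average also admits only what reads clearly, and such a rule can shut out a whole class of real cases. Your sites are the beads, and five confident calls make a neat circle. If the excluded sites are mostly unmethylated, your average will rise and bisulfite will take the blame.

In human DNA, this filter can leave about 10% of island sites short of five calls even at 36x, probably because certain sites look ambiguous in nearly every read. The losses appear to favour unmethylated sites. The evidence is narrow, so for pigs this is a suspicion, but mean coverage cannot dismiss it.

Before concluding anything, record total and passing calls at each site. Count the fraction with at least five before filtering and fewer afterwards, separately for islands, promoters and GC-content bins. Then look up the lost sites in your bisulfite data. If the filter is responsible, they should be less methylated than the survivors.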